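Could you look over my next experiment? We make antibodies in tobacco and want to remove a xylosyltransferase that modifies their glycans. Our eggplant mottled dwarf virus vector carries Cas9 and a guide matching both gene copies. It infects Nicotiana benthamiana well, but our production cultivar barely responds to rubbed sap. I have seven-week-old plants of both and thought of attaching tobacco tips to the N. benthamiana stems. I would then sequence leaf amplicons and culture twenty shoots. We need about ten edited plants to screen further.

Turn the graft over before you do anything else. Tobacco tips look like ideal importers of virus, but you can expect roughly three times as much editing with tobacco at the bottom. The supporting evidence is narrow, so include a few grafts your way if you want to verify it in this cultivar.

1. Working in insect-proof containment, cleft-graft N. benthamiana onto tobacco, leaving several tobacco leaves and axillary buds.
2. Give the unions seven days at 27°C and 80% humidity under constant light, then move to 25°C and 16-hour days.
3. Apply fresh infected sap to two scion leaves by rubbing, and rinse.
4. Roughly five weeks later, sequence both copies from young symptomatic tobacco leaves, and culture the most edited material.
5. Increase your shoot count. Even at 50% leaf editing, twenty shoots would give only about five edited plants, apparently because uninfected cells regenerate more readily. Ten require about forty, so grow sixty, and more if all ten must be complete knockouts.
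6. Genotype both copies, check virus by RT-PCR, and repeat both tests on selfed progeny.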